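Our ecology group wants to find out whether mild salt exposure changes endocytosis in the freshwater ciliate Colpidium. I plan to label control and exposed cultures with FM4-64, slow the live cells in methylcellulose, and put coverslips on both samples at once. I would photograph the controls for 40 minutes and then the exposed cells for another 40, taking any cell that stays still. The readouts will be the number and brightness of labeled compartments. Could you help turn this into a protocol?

A dye image shows labeled compartments whether they formed in the culture or on the slide. In Tetrahymena thermophila expressing induced GFP-Rabs, live cells under a coverslip in polymer can develop apparent multivesicular phagosomes that accumulate FM4-64. Qualitative evidence indicates that more cells are affected as time passes. Colpidium in methylcellulose may or may not do this, but your exposed cells would always be on the older slide, so any such change could look like a salt effect.

1. Stagger labeling and mounting so that both groups are imaged early, at matching times. Alternate which goes first, and record slide age with each picture.

2. Inspect the dye channel for bright bodies containing several vesicles. Don't reject cells for normal food vacuoles or clumped endosomes.

3. Run a pilot for each condition, mounting half of the labeled culture and leaving the remainder swimming. At about 10, 30 and 60 minutes, and at your longest imaging time, score 30–50 cells on the aging slide and 30–50 on a fresh mount.

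4. If the bodies remain rare, sample normally. If they are equally common on old and fresh mounts, examine unlabeled and polymer-free cells before treating them as an artifact. Should they appear mainly with salt, count affected cells against matched controls, because they may be part of the response you are studying.

5. If they build up only on aging slides, first try replacing each slide before affected cells become common.

6. If you cannot work that quickly, quantify cells with few or none. This is not a proven gain in accuracy and could discard real biology. Write the rule in advance, select without knowing the treatment, tally rejections in each group, and compare results with and without those cells.

Run the pilot first, and use it to set one maximum slide age for both groups.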